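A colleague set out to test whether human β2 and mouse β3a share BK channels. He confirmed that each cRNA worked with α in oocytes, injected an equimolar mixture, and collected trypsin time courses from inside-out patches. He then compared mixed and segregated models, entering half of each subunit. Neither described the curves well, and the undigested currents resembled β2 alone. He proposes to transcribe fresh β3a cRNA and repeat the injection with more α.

The weak point is the assumption that equal injection gives equal incorporation. Human β2 has roughly a fourfold or greater advantage over mouse β3a in competition, however well β3a works alone. Faster β2 onset is not the explanation, because β3a inactivates two to three times faster. Neither fresh cRNA nor more α is likely to help. He should proceed as follows.

1. Hold β2:α near 1:1 and inject β2:β3a at 1:4, 1:8, 1:12 and 1:24. This matters most, because it brings β3a into view. Include single-β controls, prepare the cRNAs in parallel, and keep to one set of stocks and one oocyte batch.
2. Replace the assumed half with p = sQ2/(sQ2 + Q3). Here Q2 and Q3 are the injected amounts, and s is a β2 advantage common to every mix.
3. Apply timed pulses of 0.05 mg/ml trypsin in zero calcium. Between pulses, step to +160 and then −160 mV in 10 µM calcium. Digest completely, and divide steady current by its final value to obtain f.
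4. Fit each control with f = [1 − exp(−t/τ)]^n. An exponent near four supports full occupancy. The rates must differ, and β2 should digest about sevenfold more slowly.
5. Set a = exp(−t/τ2) and b = exp(−t/τ3). Fit f = [1 − pa − (1 − p)b]^4 for mixing and f = p(1 − a)^4 + (1 − p)(1 − b)^4 for segregation. Use all ratios simultaneously with only s free, and compare residuals at each.
6. Plot slow tail amplitude against f. Mixing predicts curvature, whereas segregation predicts a nearly straight decline.
7. Record single channels near 1:8 for at least 40 sweeps. Immediate, reduced-conductance tail openings occur in nearly every sweep with pure β3a and never with pure β2, so intermediate frequencies indicate coassembly.

A better mixing fit would not prove independent assembly. Because the bias is unexplained, he should also retitrate if he changes subunits, species or expression system.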